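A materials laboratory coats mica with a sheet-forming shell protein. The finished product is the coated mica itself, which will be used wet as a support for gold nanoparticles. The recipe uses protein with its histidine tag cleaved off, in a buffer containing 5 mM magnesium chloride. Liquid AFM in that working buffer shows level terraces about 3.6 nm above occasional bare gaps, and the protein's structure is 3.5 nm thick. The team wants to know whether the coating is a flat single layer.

Question 1. Can the team take the flat appearance at face value?

Yes. Flatness is suspect when an image on mica is used to infer the shape a weakly associated sheet would adopt away from the surface. Direct adhesion may suppress its curvature. For that question, one would keep a short cationic tag as a flexible tether, using mildly acidic buffer without magnesium for a histidine tag. Here, however, the coated mica is the product, and it has been imaged under its working conditions. Any flattening by the surface is a real property of the coating. Changing the attachment would mean measuring a different material.

Question 2. How should they establish thickness and flatness?

They should keep the recipe and scan several widely separated fields on independently coated pieces, using a calibrated scanner and low force. Each image should be levelled by fitting a plane to the bare gaps, since aggressive background subtraction can erase real relief. They should then draw cross-sections over terrace edges and calculate thickness as mean terrace height minus mean mica height.

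Within each terrace, they should calculate root-mean-square roughness by subtracting the mean height from every point, squaring the differences, averaging them, and taking the square root. The same calculation on bare mica indicates the noise floor. Finally, they should rescan at a lower force to check that the tip is not compressing the layer, and analyse each frame separately in case the edges move.

Question 3. What conclusion do the present images support?

A step of 3.6 nm closely matches one protein thickness, whereas two layers would stand about 7 nm high. The level terraces therefore support a flat monolayer in the fields examined. If the other fields agree, the team can report that result for its coating, together with the buffer composition and the fraction of mica covered.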